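When a slow-growing anaerobe gives a poor biofilm, the natural response is to seed more cells, but with Porphyromonas gingivalis growing alone on plastic coverslips, a heavier inoculum can reduce or even prevent biofilm formation. The evidence for this is thin, and the density at which failure begins isn't established. A light inoculum, at an optical density (A600) of 0.01, forms a clearly stainable biofilm in three days despite daily partial medium changes. This applies to strain ATCC 33277 in static culture on Thermanox coverslips. A nearly bare coverslip therefore does not necessarily mean that you seeded too few cells.

1. Start light. Wash a 48-hour culture once in phosphate-buffered saline (PBS) and seed at a final A600 of 0.01 in pre-reduced brain heart infusion with hemin and menadione. This is a workable density, not a known optimum.

2. Incubate anaerobically for 72 hours, replacing about three-quarters of the medium daily, and rinse once gently in PBS before use. Under these conditions, you do not need extra cells to make up for slow growth or losses during feeding.

3. If you normally seed more heavily and get little biofilm, make one comparison before raising the density further. From one culture, seed replicate coverslips at 0.01 and at your usual density, feed and rinse them identically, and compare crystal violet staining at your usual endpoint, subtracting a medium-only coverslip. Clearly less stain from the heavier inoculum means that the effect applies in your system.

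4. In that case, make dropping to 0.01 the first remedy you try. Why heavy seeding would fail is unknown, but choosing by the biomass still attached when you need the coverslip works whatever the cause. Whether going below 0.01 helps isn't established.

It also isn't established whether the effect extends to other strains, media, surfaces or growth periods, so the same comparison is worthwhile there. Heavier seeding does work in some related settings. Streptococcus sanguinis and Corynebacterium durum form biofilms on Thermanox when seeded at an A600 of 0.3 in chemically defined medium, and P. gingivalis itself, added at 0.3 to a day-old S. sanguinis biofilm, is retained as a small minority of the community. For a multi-day biofilm of P. gingivalis alone on bare coverslips, start at 0.01, and if a heavier inoculum is performing poorly, try fewer cells before trying more.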